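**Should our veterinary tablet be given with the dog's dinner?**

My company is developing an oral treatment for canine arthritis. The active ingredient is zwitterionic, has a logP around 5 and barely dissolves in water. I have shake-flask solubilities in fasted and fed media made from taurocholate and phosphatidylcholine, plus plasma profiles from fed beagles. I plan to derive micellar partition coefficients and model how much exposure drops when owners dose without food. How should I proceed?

**Best answer**

First find out how fatty acid changes those solubilities. A dog's intestine contains it, whereas your flasks did not. For a greasy zwitterion, oleic acid may remove about half the fasted solubility, while its fed effect can change sign with pH. Your model could make a missed dinner look less important than it is.

Prepare each medium with and without oleic acid and cholesterol. The human-based amounts are 0.53 and 0.027 mg/mL respectively for fasted media, and 6.5 and 0.72 mg/mL for fed. Treat these as starting points for dogs. Measure fasted solubility at pH 6.5 and fed at 5, 6.5 and 7, adding any pH your canine model uses.

Fit neutral and ionized coefficients to the unsupplemented pair, then independently to the supplemented pair. A combined fit would blur the difference, since the usual equation has no term for added lipid. Simulate fasted and fed dogs with each set.

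Support for this approach is limited, and transfer to dogs is unconfirmed. Report both predictions, tentatively favouring the supplemented one, until you have fasted beagle profiles. Your fed profiles may be permeability-limited and fit either set.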